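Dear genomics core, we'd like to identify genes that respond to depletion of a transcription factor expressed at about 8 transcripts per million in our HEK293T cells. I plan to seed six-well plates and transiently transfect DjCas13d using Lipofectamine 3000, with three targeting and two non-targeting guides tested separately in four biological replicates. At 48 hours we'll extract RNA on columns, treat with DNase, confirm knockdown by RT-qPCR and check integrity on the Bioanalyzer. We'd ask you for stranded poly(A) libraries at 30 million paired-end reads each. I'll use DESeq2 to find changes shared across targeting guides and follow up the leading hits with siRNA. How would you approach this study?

The first thing to consider is what Cas13 does after finding its target. The activated enzyme can cut bystander RNAs, and because every effective guide would trigger this, the resulting changes could be shared across targeting guides and absent from controls. However, collateral damage tends to rise with target abundance, although results on its extent with DjCas13d differ between labs. A transcript at about 8 TPM offers few activating molecules, and DjCas13d is a comparatively restrained enzyme, so I consider this risk low. The Bioanalyzer should reveal gross degradation, while siRNA follow-up tests your hits through a mechanism without that activity.

The cells will also spend two days handling lipid, foreign DNA and a bacterial protein. Your non-targeting samples receive the same treatment, so that response should largely cancel, and agreement across three guides filters most sequence-specific effects. Untransfected cells will dilute the signal, but HEK293T cells usually transfect well, and RT-qPCR measures knockdown in the same mixed population you will sequence. DNase treatment and poly(A) selection limit plasmid carryover.

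Timing is the remaining question. Cas13 must accumulate before the transcript falls, and existing protein must then decay or be diluted by division. Many transcription factors turn over within hours, and these cells divide roughly daily, so 48 hours is a reasonable compromise. An unusually stable factor could give a weak response despite good RNA knockdown, but nothing you describe suggests one. Some responses will be indirect by then, which still fits your aim of finding responsive genes. Thirty million read pairs should be adequate for moderately expressed genes, and the factor's own low counts matter little because you measure it by qPCR.

I would go ahead as planned, and I am fairly confident that shared changes confirmed by siRNA will reflect loss of the factor. The main residual risk is missing slow or weak responses, so a short list would not show that the factor is unimportant.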